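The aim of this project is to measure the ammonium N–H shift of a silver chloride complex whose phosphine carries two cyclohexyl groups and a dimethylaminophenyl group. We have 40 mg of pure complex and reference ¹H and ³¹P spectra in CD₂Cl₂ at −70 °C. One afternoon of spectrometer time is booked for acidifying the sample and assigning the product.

A quick triflic acid experiment could mistake phosphonium salt for protonated complex, since AgCl can precipitate even cold. HBF₄, though untested, probably shares this risk. We will instead add one equivalent of HCl over dry ice, because chloride apparently retains silver on phosphorus as an ammonium dichloroargentate zwitterion. Acquisition will begin at −70 °C, continuing at −60 °C and −50 °C if the ³¹P signal is featureless. We will report the N–H shift only alongside Ag–P splitting that survives proton decoupling. Warmer samples may decompose, and with precedent from just one ligand, we will check stability at each step.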